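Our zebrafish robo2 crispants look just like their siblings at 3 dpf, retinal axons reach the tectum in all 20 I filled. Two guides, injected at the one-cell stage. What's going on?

My best bet is incomplete knockout, since two guides can leave plenty of functional alleles. However, reaching the tectum doesn't rule out a phenotype: many axons in astray (robo2) mutants get there despite errors along the way.

1. Editing may be too low. Amplify both target sites from eight individual injected larvae and two uninjected siblings, then analyze the Sanger traces with ICE or TIDE. If editing is below about 80%, switch to three or four synthetic guides against early shared exons. Inject about 1 nl of at least 5 µM Cas9 RNP into the cell.
2. You may be missing misrouted axons. Take dorsal confocal stacks after filling one eye, and score blind for anterior projections, ipsilateral axons, midline recrossing and defasciculation.
3. The edits may preserve function. If editing is high but many alleles are in frame, or the exons can be skipped, retarget the first two Ig domains, where even small deletions are likely to hurt.

Genotype first, using the filled larvae if you still have them, and reimage while the sequencing runs. Next time, inject a separate batch with a tyr guide, since pigment loss at 2 dpf checks your Cas9 and delivery.

If well-edited larvae still look normal, get the astray line or raise founders and score stable homozygotes.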